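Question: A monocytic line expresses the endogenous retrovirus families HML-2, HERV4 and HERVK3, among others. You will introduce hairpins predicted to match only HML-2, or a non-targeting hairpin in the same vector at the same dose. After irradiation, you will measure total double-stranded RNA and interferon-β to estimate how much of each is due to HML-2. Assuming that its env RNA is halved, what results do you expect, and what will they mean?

Model answer: Vector delivery might itself induce interferon, but the control receives the same vector and dose, which accounts for that.

The harder issue is that a pooled output is being apportioned by suppressing one of its sources. If the sources are coupled, disturbing one shifts others, and the difference no longer belongs to the target alone. Bafilomycin illustrates the danger. Given to stop digestion in lysosomes, it probably also stalls proteins on their way there, so the result reflects two altered steps.

Here several families can supply double-stranded RNA, which activates interferon and NF-κB signaling, which can in turn drive retroviral promoters. I would expect both readouts to fall if HML-2 contributes, but possibly by more than the loss of its own RNA explains. Its direct share would then be overestimated. The size of the error cannot be deduced.

HML-2 knockdown can indeed lower families with no predicted match, including HERV4 and HERVK3, although the evidence is slight and feedback remains unproven. I would therefore measure those two and about three other expressed families, testing each hairpin with and without irradiation and including no-reverse-transcriptase controls. For any that fell, I would immunoprecipitate double-stranded RNA and quantify that family relative to input. I would then ascribe the interferon change to reduced expression of several families following the targeting of HML-2.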